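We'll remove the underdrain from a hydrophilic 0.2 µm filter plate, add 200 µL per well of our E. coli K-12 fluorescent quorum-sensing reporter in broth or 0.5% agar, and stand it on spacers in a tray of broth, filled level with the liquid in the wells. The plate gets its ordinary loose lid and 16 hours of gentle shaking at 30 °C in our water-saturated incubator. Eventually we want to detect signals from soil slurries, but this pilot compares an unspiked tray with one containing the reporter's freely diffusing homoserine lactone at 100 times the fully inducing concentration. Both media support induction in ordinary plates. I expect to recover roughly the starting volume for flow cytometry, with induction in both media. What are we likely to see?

The volume you recover depends on whether anything drives liquid across the membrane. A wetted hydrophilic filter passes water readily, so the wells will follow the tray level, but you have matched the levels and removed the pressure that would drain or flood them. Salts and nutrients cross 0.2 µm pores freely, so they cannot sustain an osmotic pull. Gentle shaking should mostly move liquid back and forth, while evaporation under a lid in saturated air should be small and buffered by the tray.

Induction requires the signal to reach the cells, which will be slowest in the unstirred agar. Assuming a 96-well format, 200 µL stands about 6 to 7 mm deep. A small molecule diffusing at roughly 5 × 10⁻⁶ cm²/s travels about 7 to 8 mm in 16 hours. The top needs only 1% of the tray concentration, which should arrive within about two hours, leaving ample time for expression. That excess also allows for dilution into the wells and considerable lactone hydrolysis.

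Could fluorescence mislead you? K-12 makes no acyl homoserine lactone, and the separate unspiked tray accounts for leaky expression and autofluorescence. Induced cells could stay dark without oxygen to mature the fluorophore, but both media already support induction, and these wells still have air above them under a loose lid.

That leaves getting the cells into the cytometer. The membrane should retain them, but 0.5% agar sets to a soft gel whose fragments can clog the instrument or register as events. Those samples will need dispersing in buffer and straining, which may lose some cells but should not alter the fluorescence of the rest.

You are likely to see roughly the starting volume and clear induction in both media in the spiked tray. Run the pilot as planned, dispersing and straining the agar samples before cytometry.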